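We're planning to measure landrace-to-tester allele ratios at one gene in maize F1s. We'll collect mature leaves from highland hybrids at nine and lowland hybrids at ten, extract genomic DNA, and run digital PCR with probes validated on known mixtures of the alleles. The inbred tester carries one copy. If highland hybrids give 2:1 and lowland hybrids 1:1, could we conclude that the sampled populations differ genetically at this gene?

Most people would ask whether the probes detect both alleles equally, but your known mixtures cover that.

What caught my eye was a ratio compared between groups gathered at different hours. That misleads when its two parts respond unequally to something changing in between. With RNA from such hybrids, the risk is real: allelic ratios can shift with sampling order, probably because the alleles' transcription responds differently to the environment or clock, and consecutive groups are confounded.

You, however, are counting genomic copies. An extra hour of sunshine can change how often an allele is transcribed, but it won't change how many copies the plant inherited. The tester's single copy is a fixed reference.

So yes, that result would support an extra copy inherited from the highland parents. Collect as planned and compare the ratios directly.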